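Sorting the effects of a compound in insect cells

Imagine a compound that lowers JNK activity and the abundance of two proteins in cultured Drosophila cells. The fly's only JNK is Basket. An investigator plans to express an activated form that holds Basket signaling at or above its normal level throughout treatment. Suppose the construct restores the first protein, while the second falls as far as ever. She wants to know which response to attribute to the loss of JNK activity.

A partial rescue misleads when a treatment inhibits several related kinases and the construct replaces just one. In cultured pancreatic cancer stem-like cells, for example, Sox2 depends mainly on JNK1 and survivin mainly on JNK2, so the failure of active JNK1 to protect survivin does not place survivin outside the family.

Here the family has one member. By maintaining Basket signaling, the investigator replaces the JNK activity that the compound removes, and there is no second JNK on which the remaining protein could depend. The ordinary reading applies, and the experiment takes four steps.

First, prepare four groups: empty vector with vehicle, empty vector with compound, active Basket with vehicle, and active Basket with compound. Use the same cell density, solvent concentration and treatment time throughout, with independent cultures as replicates.

Second, harvest the groups together and immunoblot equal amounts of lysate for the two proteins. Normalize each band to the total protein in its lane.

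Third, divide the treated value by the vehicle value for each protein, separately for the vector cells and the Basket cells. A ratio near one means that the compound has little effect in that background, and a ratio well below one means that it still lowers the protein.

Fourth, compare the ratios between backgrounds. A protein whose ratio returns to about one with active Basket falls because JNK activity is lost. A protein whose ratio is equally low in both backgrounds falls even when JNK activity is maintained.

With the pattern supposed here, the investigator should attribute the first protein's fall to JNK inhibition and pursue the second as an effect of the compound on another pathway.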